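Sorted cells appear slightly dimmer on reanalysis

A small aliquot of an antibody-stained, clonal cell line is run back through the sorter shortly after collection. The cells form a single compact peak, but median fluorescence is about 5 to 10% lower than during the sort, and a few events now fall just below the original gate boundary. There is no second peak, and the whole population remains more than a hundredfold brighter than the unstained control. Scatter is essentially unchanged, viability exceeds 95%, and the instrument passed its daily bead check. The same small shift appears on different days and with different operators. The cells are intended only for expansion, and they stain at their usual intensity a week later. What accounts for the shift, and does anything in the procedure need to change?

This small drop is normal on reanalysis, and nothing in the procedure needs to change. A few ordinary effects can contribute:

1. Some antibody dissociates or is internalized once the cells are diluted into sheath fluid and collection medium.
2. The first laser pass and light exposure during handling can bleach a little of the fluorophore.
3. Every measurement includes some noise. If the gate cut into the dim side of the peak, cells that happened to read high the first time will tend to read slightly lower the second.

With any of these, a few cells collected near the boundary will land just below it. A real purity problem would usually appear as a separate dim or negative population, and damage as altered scatter or poor viability. A single bright peak and normal staining a week later show that the sort worked, so there is no need to establish which effect dominates.

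If you record post-sort purity, use a consistent, slightly wider gate that still clearly excludes the unstained control, so that the shift isn't counted as contamination. Go ahead and expand the cells as usual.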